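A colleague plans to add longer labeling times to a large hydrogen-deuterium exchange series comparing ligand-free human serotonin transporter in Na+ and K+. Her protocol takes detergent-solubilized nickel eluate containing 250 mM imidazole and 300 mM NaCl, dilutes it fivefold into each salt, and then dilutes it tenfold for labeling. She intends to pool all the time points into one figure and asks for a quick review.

The preparation needs checking before the series grows. It leaves 50 mM imidazole during equilibration and 5 mM during labeling. Although both arms receive the same amount, imidazole-containing samples of this transporter can exchange more in K+ while staying essentially unchanged in Na+. That can inflate a potassium effect or conceal protection.

To see whether her levels matter, she should dialyze one batch into each ion buffer and label it with and without pH-matched imidazole at those concentrations. Alongside, she should run eluate diluted into each buffer as usual. All six conditions need triplicates at two or three times, with differences judged against her own replicate error.

If diluted and dialyzed protein agree in both salts, she can extend the series and pool it. If they differ and the add-back reproduces the gap, imidazole accounts for it, as is most likely. If the add-back falls short, she should look at leftover sodium or handling. With either kind of disagreement, she should switch to dialyzed protein and report only the ion differences that survive.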